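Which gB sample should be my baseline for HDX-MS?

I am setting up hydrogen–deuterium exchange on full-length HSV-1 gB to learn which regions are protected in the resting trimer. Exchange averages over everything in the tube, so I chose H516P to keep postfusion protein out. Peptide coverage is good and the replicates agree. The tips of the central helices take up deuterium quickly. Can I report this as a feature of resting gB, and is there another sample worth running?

You cannot report that yet, because H516P holds gB in an open, primed state with kinked central helices. Closed prefusion gB needs straight helices just as postfusion gB does, so the proline probably disfavors both. Your fast exchange may reflect the mutation.

Run two proline-free samples instead. The first is wild type, residues 31–904 with a signal peptide and N-terminal tag, made in human suspension cells and extracted in DDM/CHS at pH 8. Its natural restraints should keep roughly 80% closed. The second is S392C/A527C, whose disulfide fixes domain II in the closed position and gives the uniformity an averaged measurement needs. Avoid Q532C, which suits the open geometry. Interpret peptides near 392 using wild type, because the cross-link distorts that loop.

Those populations rest on limited evidence, so check aliquots in your labeling buffer by cryo-EM. Subclassify in three dimensions, count the states, and confirm that the mutant shares the straight helices and sealed apex of closed wild type. Antibody binding may not distinguish closed from primed.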